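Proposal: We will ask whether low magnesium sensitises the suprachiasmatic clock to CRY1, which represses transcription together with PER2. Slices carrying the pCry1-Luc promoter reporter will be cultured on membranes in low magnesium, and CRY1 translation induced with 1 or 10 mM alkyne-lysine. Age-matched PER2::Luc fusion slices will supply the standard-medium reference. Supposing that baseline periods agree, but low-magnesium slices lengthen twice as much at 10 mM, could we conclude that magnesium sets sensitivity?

Review: Only one arm has a label built into the mechanism under test. A bulky addition can alter a protein's dealings with its partners while leaving everyday performance intact. Fission yeast with fluorescently tagged spindle motors grow normally, for example, yet can build faulty spindles in the first meiotic division.

Matching baseline periods are no more reassuring than that normal growth. Luciferase-bearing PER2 might keep ordinary time and still respond differently to extra CRY1. A weak response in your reference arm would then be read as sensitisation in the other.

These lines do differ in just that way, although the fusion's responsibility is unproven. Without any change of medium, pCry1-Luc slices lengthen up to twice as much as PER2::Luc slices at high doses, and gain nearly an hour at 1 mM, where the fusion line shows essentially nothing. Your supposed result would therefore say nothing about magnesium. Please run both media in pCry1-Luc slices, each with vehicle, 1, 5 and 10 mM and a single virus batch. Claim sensitisation only if lengthening in low magnesium exceeds that in standard medium within the same line.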